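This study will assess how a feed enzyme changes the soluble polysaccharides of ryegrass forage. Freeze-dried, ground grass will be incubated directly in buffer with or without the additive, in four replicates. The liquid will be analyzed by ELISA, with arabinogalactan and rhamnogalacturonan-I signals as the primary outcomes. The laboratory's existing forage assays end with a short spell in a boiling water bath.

Incubations will be stopped on ice, then centrifuged cold, filtered and snap-frozen until assay. Boiling is omitted because brief heating of un-pretreated material can erase much of both primary signals, probably through precipitation of protein-bound glycans. Boiling both treatment groups would conceal this depletion.

Because supporting evidence is sparse and may not transfer to ryegrass, additional enzyme-free controls will be heated and compared with their unheated counterparts. Treatment effects will be estimated from unheated samples. Heating will be approved only for antibody groups whose control readings agree within replicate variation.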